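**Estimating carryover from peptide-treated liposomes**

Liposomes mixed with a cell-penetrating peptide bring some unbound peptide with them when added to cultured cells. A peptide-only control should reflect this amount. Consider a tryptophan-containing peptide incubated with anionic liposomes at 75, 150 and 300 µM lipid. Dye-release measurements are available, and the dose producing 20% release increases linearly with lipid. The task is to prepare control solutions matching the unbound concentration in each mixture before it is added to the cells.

These controls require measured free peptide. A partition coefficient inferred from leakage can be severalfold above the spectroscopic value, making the controls too dilute. Support for this discrepancy is sparse, so compare the two locally.

Prepare each mixture without dye and acquire its blank-corrected emission under 280 nm excitation. Decompose this into two log-normal bands, one retaining the position and width of a peptide standard in buffer. The control concentration is C × A/A₀, where C and A₀ are the standard's concentration and amplitude, and A is the sample's free-band amplitude. Measure every mixture, because partitioning can depend non-monotonically on both concentrations.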